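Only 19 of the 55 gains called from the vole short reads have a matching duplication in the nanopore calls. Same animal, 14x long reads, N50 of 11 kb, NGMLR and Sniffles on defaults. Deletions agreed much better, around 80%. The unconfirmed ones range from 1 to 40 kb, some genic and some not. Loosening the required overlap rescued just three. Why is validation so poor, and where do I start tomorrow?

Probably many of your gains are in the nanopore calls as insertions. Tandem copies can be labelled that way, and dispersed copies appear where they landed, so loosening overlap won't help. Deletions have neither problem.

Tomorrow, extract the Sniffles insertion sequences, map them to the reference with minimap2, and intersect the hits with your 36 unconfirmed gains.

Then check normalised nanopore depth across the remainder with mosdepth, using the 19 confirmed gains as controls. Raised depth suggests a missed call, especially for copies too long for your reads to span, so lower minimum support to two or three reads and inspect clipped reads at the edges. Normal depth suggests a short-read artefact from GC bias or repeats, though default NGMLR can also miss retrocopies. For gains confined to exons, separately realign local and unmapped long reads with a splice-aware aligner such as GMAP and look for exon to exon joins. Use ddPCR for any important ones that remain ambiguous.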